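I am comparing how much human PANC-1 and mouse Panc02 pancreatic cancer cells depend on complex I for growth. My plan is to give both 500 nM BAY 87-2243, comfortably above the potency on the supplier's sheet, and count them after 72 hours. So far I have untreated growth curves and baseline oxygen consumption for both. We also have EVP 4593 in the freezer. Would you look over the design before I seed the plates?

Set the dose separately for each line, or unequal blockade could masquerade as unequal dependence. BAY 87-2243 may need around 1 µM in human cells and some twenty times that in mouse cells. EVP 4593 appears to shift much less. Evidence for a species rule is thin, so let your own cells decide.

1. Titrate oxygen consumption, taking BAY 87-2243 to at least 20 µM in Panc02 and bracketing 100–200 nM for EVP 4593. Check solubility, since 20 µM at 0.1% DMSO requires a 20 mM stock.
2. Record the baseline, then inject inhibitor, oligomycin, FCCP optimised for that line, and rotenone with antimycin A.
3. Remove the rotenone/antimycin background from the FCCP readings and express treated as a fraction of vehicle. Use the smallest dose that gives almost zero. Basal respiration can vanish while capacity remains.
4. Grow parental cells and isogenic NDUFS3 knockouts at that dose for 72 hours with pyruvate and uridine. For each, inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Inhibition of knockouts signals off-target activity.
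5. Verify in permeabilized cells that pyruvate and malate no longer drive ATP synthesis while succinate still does.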